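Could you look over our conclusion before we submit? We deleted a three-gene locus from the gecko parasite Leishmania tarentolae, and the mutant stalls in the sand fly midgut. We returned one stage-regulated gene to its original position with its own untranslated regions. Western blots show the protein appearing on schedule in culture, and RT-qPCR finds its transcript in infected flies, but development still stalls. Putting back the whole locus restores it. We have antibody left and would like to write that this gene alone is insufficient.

Stain for the protein in parasites dissected from flies before making that claim. Even a native-locus construct can behave normally in culture and make transcript in flies without yielding detectable protein there. Compare morphologically matched stages with your whole-locus line, using gut-derived deletion cells for background. Sample before development diverges if expression starts that early. If protein level, timing and location match, your conclusion holds in this background. If protein is missing, report failed rescue with sufficiency unresolved. Should the cells never reach the expressing stage, its absence could be either cause or consequence of stalling.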